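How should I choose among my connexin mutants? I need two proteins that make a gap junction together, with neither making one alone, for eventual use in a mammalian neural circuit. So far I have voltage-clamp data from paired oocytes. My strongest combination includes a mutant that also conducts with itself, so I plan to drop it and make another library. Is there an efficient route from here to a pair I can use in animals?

Keep that mutant until you have tested it in mammalian cells, and let those results determine whether you need another library. A protein that self-couples in oocytes may show no detectable self-coupling in your intended host. The evidence is one variant and the cause is unknown, so yours could go either way.

1. Transfect separate HEK293FT populations with green-tagged or far-red-tagged connexins, then plate them together. Cells swallow docked junctions and pick up their neighbour's colour. By flow cytometry, excluding doublets, calculate 100 × dual-labelled cells / transfected cells.

2. Pair every mutant with itself, its partner, Cx36 and Cx43, using about six replicates. Expect roughly 1–3% without docking and 12–25% with it, but judge against your own known incompatible pairs. Inspect membrane localization, since a protein stuck inside the cell also scores negative.

3. Check function by dual patch clamp in Cx43/Cx45 knockout cells, because ordinary HEK cells are already coupled. Start with around ten pairs per condition, holding at −45 mV and stepping one cell from −160 to +70 mV. Compare junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests adjusted for multiple comparisons.

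4. Now make the decision that matters most. If the partners couple and both self-pairings are at background, advance them despite the oocytes, as long as your uncertainty excludes a leak your circuit would notice. If unwanted coupling survives in mammalian cells, redesign.

5. In animals, put each mutant on both sides of the circuit. Compare physiology and behaviour with untreated and intended-pair groups. Only the intended pair should change anything. Connected C. elegans neurons make a handy intermediate test, as worms have no connexins.

Indirect animal readouts can miss weak coupling, so record from neighbouring neurons carrying the same mutant if that would confound you. These docking tests also leave open coassembly with native Cx36. Your oocyte traces remain useful for gating and rectification.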